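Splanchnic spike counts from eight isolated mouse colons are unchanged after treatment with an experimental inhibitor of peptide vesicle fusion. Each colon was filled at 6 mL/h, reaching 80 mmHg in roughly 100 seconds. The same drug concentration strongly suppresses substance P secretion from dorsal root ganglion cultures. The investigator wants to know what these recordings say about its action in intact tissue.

The 100-second filling time is the telling detail. Fractional inhibition equals the peptide's share of firing multiplied by the fraction blocked. That share is near zero here, so even perfect blockade changes almost nothing.

Filling at 1 mL/h to 120 mmHg, over about 10 minutes, raises the share to roughly one third. Compare drug and vehicle that way, dividing evoked firing by the peak increase during the second of two pretreatment 40 mmHg ramps. Because this estimate is provisional, verify that 10 µM aprepitant lowers the response before accepting any negative result.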